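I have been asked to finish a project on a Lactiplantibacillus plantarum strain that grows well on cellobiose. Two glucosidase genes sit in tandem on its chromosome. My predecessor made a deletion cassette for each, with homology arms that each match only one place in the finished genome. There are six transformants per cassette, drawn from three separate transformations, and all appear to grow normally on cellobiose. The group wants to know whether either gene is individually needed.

I should verify these as routine deletions and read their phenotypes at face value. Neighboring genes cause trouble when they are so alike that one cassette can recombine with either. The recovered clones may then all carry the same knockout while the important copy goes untested. Here every arm has a single match, so each cassette has its own target and each gene has its own set of mutants. I have no recovery ratio to estimate and no reason to build reporters for an unrecovered copy.

First, I will streak the transformants to single colonies and choose one per transformation for each gene. That gives me three independent isolates of each mutant.

Second, I will run the usual PCR checks across both cassette boundaries, with the chromosomal primers beyond the homology arms. I will confirm that the deleted sequence is gone, using the parent as a positive control, and replace any isolate that fails.

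Third, I will grow the verified mutants and the parent under the same conditions, wash the cells, and inoculate cellobiose medium at equal density. Glucose cultures will reveal any general growth defect. Cultures without added sugar will show how much growth the base medium supports.

Fourth, I will repeat the curves on three days and estimate growth rate and final density. I will decide beforehand how large a reduction would matter, then report each mutant's difference from the parent with a confidence interval.

Finally, if both mutants match the parent within that margin, I will conclude that neither gene is individually required under these conditions. If one shows a defect, I will complement it to check that the deleted gene is responsible. Whether the two cover for each other or another enzyme does the work would take a double deletion to settle, but the single mutants answer the question I was given.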